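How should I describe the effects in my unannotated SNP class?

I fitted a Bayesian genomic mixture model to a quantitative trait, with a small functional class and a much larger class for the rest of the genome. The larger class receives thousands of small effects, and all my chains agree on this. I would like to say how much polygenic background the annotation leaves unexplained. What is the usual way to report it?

Best answer: Those counts cannot yet tell you. Models such as BayesRC can assign weak effects to non-causal SNPs in linkage disequilibrium with the true ones. Even an annotation containing every causal variant can leak anywhere from hundreds to thousands of tiny effects into the remainder. Chains will agree on leaked effects as readily as on real ones.

Find out how much your own setup leaks:

1. Keep your genotypes, annotation and sample size, and simulate phenotypes at your trait's heritability with all causal variants in the functional class.
2. Build further scenarios with progressively more of them outside.
3. Refit replicates of each, and compare mean counts by class and component with your real table.
4. Report every scenario that matches.

If the all-inside scenario matches, say that the counts do not establish an outside contribution, without claiming that the annotation is complete. If it leaks little, don't discount your outside effects, which may well be missed signal. Leakage varies for poorly understood reasons, so someone else's estimate cannot replace yours.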